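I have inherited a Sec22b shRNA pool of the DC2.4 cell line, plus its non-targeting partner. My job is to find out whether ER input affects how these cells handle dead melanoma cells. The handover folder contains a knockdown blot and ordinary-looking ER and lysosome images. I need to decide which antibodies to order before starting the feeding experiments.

What else could change the fate of that cargo? Sec22b hairpin treatment can leave dendritic cells with hardly any storage endosomes, and nothing in this folder would show it. Their aminopeptidase, IRAP, matters in its own right: losing it makes phagosomes mature sooner and cross-presentation fall. I could easily mistake that for reduced ER input.

So I will order IRAP and syntaxin 6 antibodies first, then GM130, and keep TAP1 as my steady reference. Each gets a Sec22b co-stain. I need ten planes or more, no saturated pixels and one set of acquisition settings. A mixed pool helps, because I can plot every cell's mean marker signal against its leftover Sec22b and see whether both storage markers track it.

If they do, I will use beads to assay maturation and phagosomal calnexin separately before interpreting tumor uptake experiments. If neither drops, this worry recedes.

I should not assume the outcome. The evidence is from marrow-derived cells with one hairpin, and causation is unsettled. I will also request an shRNA-resistant construct to see whether endosomes and presentation recover together.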